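When a measurement takes a group for an individual, it finds too few individuals.

At overexcitable fly synapses, each small spontaneous voltage blip is conventionally read as one packet of transmitter. Several packets probably leave together, however. Divide the response to a nerve impulse by that oversized unit, and you underestimate the packets released.

Likewise, analysts cluster neurons' responses to ask how many quantities a brain region tracks. Related quantities probably produce clusters that merge, so the best-scoring description lists too few. The mechanisms differ, but in both cases several things pass for one.

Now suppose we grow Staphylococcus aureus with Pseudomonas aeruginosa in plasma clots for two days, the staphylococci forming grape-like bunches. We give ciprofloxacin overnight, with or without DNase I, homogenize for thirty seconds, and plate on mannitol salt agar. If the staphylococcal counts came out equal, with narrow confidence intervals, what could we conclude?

We too would be tallying things that may have several members, and such tallies shift whenever membership does. The colony is our blip or merged cluster, and living cells are the units concealed within it. DNase probably separates bunches that the homogenizer leaves intact. If ten viable cells per particle became two, colonies per survivor would rise fivefold, exactly concealing an extra 80% kill. Narrow intervals would offer no protection.

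So we could say only that recoverable colony counts did not differ. Neither a useless enzyme nor hidden killing would be established. To go further, add vehicle and DNase-only arms, looking for a rise with enzyme alone, and put the plated suspensions under a microscope. Unlike statistical clusters, ours may be physically separable. If clumping differs, wash away the antibiotic and try mild sonication on half of each sample, seeking a count plateau without injuring a dispersed control. Confirm matching particle sizes before judging the enzyme.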